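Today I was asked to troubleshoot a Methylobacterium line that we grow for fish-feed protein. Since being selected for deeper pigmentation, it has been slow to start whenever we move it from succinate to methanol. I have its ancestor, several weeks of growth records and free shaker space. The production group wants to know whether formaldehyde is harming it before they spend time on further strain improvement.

Most people would begin with a Nash assay for formaldehyde in spent broth, and I'm tempted too. But what would a high reading tell me? Overloaded cells spill formaldehyde, yet leaky cells can release several times the usual amount while remaining alive and normal inside. Either kind might start slowly. I need the internal pool and survival together.

Biomass is my first constraint, so both lines go into methanol at about OD600 0.2, with over 5 mL budgeted per time point. I'll keep lanthanides identical, since they can cut internal peaks roughly threefold. Sampling every two to three hours across the lag should catch early peaks, including any transient one in the ancestor.

At each point I will do the following.

1. I'll read OD600 and plate for colonies.
2. I'll immediately spin 5 mL at 16,000 × g and draw off all the broth for Nash and formate assays.
3. I'll take up the pellet in 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, noting the volume. A pilot will show how small it must be to lift the ancestor above blank.
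4. I'll bead-beat five times for one minute, icing for two minutes after each, then clear the lysate by centrifugation.
5. In three wells, I'll give 50 µL lysate 20 minutes with 50 µL of 34 mM Purpald in NaOH. After adding a fixed volume of 33 mM sodium periodate, I'll read at 550 nm against fresh 0.1–100 µM standards.
6. I'll multiply lysate concentration by resuspension volume, then divide by total cell volume, which is cell number times mean volume from microscopy.

Spiked lysate will test recovery, and leftover broth volume times its concentration will estimate carryover.

If internal formaldehyde exceeds the ancestor's while cells die, I'll report likely toxicity, especially if methanol consumption pauses. If both stay normal while external formaldehyde and formate climb, I'll suspect carbon loss. These patterns are correlative and come mainly from formate switches in one strain, so I won't borrow cutoffs for our succinate cultures.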